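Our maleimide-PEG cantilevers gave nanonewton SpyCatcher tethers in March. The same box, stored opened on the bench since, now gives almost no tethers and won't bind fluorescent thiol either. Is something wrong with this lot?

The lot is probably fine, since it worked in March. The likeliest problem is that the maleimides have hydrolysed in room humidity, leaving a ring-opened form that no longer reacts with thiols. That explains both failures, and it can't usefully be reversed. PEG oxidation and airborne contamination may have contributed, but the remedy is the same: use fresh levers.

Before ordering, test an old lever beside a freshly prepared maleimide surface with the same fluorescent thiol, including a cysteine-blocked control for background.

- If only the fresh surface lights up, retire the box.
- If neither does, suspect oxidised thiol or the buffer. Use freshly reduced reagent at pH 6.5 to 7.5 with 1 mM EDTA, and remove DTT, mercaptoethanol or TCEP before coupling.
- If fresh levers bind dye but still give no tethers, reduce and desalt a new SpyCatcher aliquot and check the SpyTag surface.

You can often reuse the old chips by stripping them with UV-ozone, aminosilanising, and adding fresh NHS-PEG-maleimide. Couple the protein immediately and recalibrate, as cleaning can affect the lever and its coating.

Store the next batch dry under argon or nitrogen at −20 °C, or as the supplier directs. Split it into single-session packs with desiccant, and let each reach room temperature before opening so that water doesn't condense on the tips.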